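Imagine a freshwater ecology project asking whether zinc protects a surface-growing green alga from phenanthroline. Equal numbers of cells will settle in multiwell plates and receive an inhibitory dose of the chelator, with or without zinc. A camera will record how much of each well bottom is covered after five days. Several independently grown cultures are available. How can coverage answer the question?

The natural first move is to subtract chelator-only coverage from combined coverage on day 5. Consider what that difference contains. Coverage equals the area seeded plus the area gained. Seeding is equal, so if the chelator arrests both groups, the difference is about zero regardless of which could grow afterwards.

Such hidden benefits occur. In one strain of the chytrid *Batrachochytrium salamandrivorans*, zinc gives no detectable rescue over five days in broth with 20 µM phenanthroline, but partly restores growth in plain medium. Whether algae behave this way is not established, so the chytrid doses and times below are starting points to check.

First, a gap must be attributable to zinc. Prepare solvent-only, zinc-only, chelator-only and combined wells from each independent culture. Add 100 µM ZnCl₂ from the start, and use the zinc-only wells to see whether the alga tolerates it.

Second, a gap needs room to appear. Too little chelator lets both groups recover, while too much lets neither. Begin with 4, 20 and 100 µM.

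Third, and most important, the ability to recover becomes area only when growth is permitted. Image on day 5, then change every well identically to plain medium, even where nothing has grown. Use 1 mL in 24-well plates. Since lost cells would resemble failed recovery, image again to confirm that they remain.

Fourth, growth takes time. Image on day 9 with the same settings, verifying that added area is cells rather than precipitate.

Finally, coverage is a proportion, and wells from one culture are related. Compare combined with chelator-only wells at each time using a beta mixed model that accounts for culture, corrected for multiple comparisons.

If zinc leads only after the change, report improved recovery and retain that phase. Equal regrowth calls for more chelator, and no regrowth for less. An informative dose may not exist, so if there is still no gap, report no detectable benefit under those conditions.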